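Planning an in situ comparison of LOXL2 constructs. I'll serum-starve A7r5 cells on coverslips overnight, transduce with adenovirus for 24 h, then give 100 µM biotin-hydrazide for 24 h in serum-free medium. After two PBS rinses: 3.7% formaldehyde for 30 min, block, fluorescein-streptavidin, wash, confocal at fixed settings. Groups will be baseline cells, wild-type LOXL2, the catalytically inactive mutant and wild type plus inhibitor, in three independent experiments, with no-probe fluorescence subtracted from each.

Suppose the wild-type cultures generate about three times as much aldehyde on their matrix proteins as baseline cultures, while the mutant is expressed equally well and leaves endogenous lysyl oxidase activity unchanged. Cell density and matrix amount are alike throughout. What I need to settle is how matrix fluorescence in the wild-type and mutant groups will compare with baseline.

Biotin-hydrazide captures the aldehydes that lysyl oxidases generate on matrix lysines, so extra activity should produce extra label. A misleading result with satisfactory controls would most plausibly come from a step that affects the probe, which the no-probe subtraction cannot see.

Fixation is one candidate. Formaldehyde could attach leftover probe to proteins or displace bound probe from its reversible hydrazone linkage. However, two rinses should remove most free probe from a thin monolayer, and hydrazone exchange is slow near neutral pH without a catalyst. Thirty minutes is unlikely to strip most of the label, and a similar fractional loss in every group would preserve the ratios.

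Incomplete capture is another, since matrix aldehydes also form crosslinks and carbonyls in the medium can tie up some hydrazide. Yet the probe is present for 24 hours while new aldehydes form, and all groups share the same medium and amount of matrix. To erase the difference, capture would have to be about three times less efficient specifically in wild-type cultures, which is implausible.

Finally, hydrazide labels carbonyls unrelated to lysyl oxidases, and this background survives no-probe subtraction. If it equalled the baseline matrix aldehyde signal, a threefold increase would read as twofold. It would have to be several times larger to hide the increase. That is unlikely when extracellular matrix is measured without detergent permeabilisation, and the inhibitor group helps to gauge the remaining background.

Wild-type matrix should therefore be clearly brighter than baseline, approaching threefold if background is low and somewhat less otherwise. The inactive mutant should be about equal to baseline, because endogenous activity continues and the added protein generates no aldehyde. The inhibitor should bring the wild-type signal back towards baseline, or below it if endogenous enzymes are also blocked.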